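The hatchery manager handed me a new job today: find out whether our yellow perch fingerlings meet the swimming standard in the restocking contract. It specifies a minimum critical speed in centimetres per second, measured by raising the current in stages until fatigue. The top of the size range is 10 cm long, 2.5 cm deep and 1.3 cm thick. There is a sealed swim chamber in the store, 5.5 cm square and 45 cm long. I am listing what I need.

I should get a chamber 12 cm square, with at least 40 cm, or four body lengths, between its screens. The largest perch presents π × 2.5 × 1.3 / 4 = 2.55 cm² to the flow. Because we are judging against an absolute speed, I want that to be about 2% of the opening, and √(2.55/0.02) rounds up to 12.

The stored chamber is tempting, since it comes in between 8% and 9%, inside the usual 10% allowance. But it could take something like a fifth off the scores and fail a healthy batch. Displaced water runs faster beside the fish, and fish in close quarters resort to quick beats and bursts even with tail room to spare. Most of that penalty would survive the textbook blocking adjustment.

If money is short, 8 cm square keeps me below 5%. That is a cautious guess, and the guidance comes from juvenile carp. I would borrow a 12 cm chamber, calibrate both, and confirm that equal-sized perch score alike under one protocol.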